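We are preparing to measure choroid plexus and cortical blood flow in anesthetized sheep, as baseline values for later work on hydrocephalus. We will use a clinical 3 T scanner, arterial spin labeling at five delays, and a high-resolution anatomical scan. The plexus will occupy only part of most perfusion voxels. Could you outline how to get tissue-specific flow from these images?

Model the cerebrospinal fluid (CSF) around the plexus explicitly. Regressing on gray and white matter alone forces any ventricular signal into your tissue values. In smoothed 3 T scans of healthy adult humans, including CSF moves estimates by about 30% in plexus and 10% in cortex, downward next to fluid. Those sizes may not carry over to sheep, so calculate both versions.

Segment gray matter (including plexus), white matter and CSF, and resample their fractions, p, onto the perfusion images. At all five delays, use least squares across 5 × 5 in-plane voxels to solve for the compartment signals, m, in the difference image:

ΔM = pGM·mGM + pWM·mWM + pCSF·mCSF

Derive flow from mGM, omitting the last term only in kernels virtually free of CSF. Do not use mCSF to track water entering the ventricles, because in people it peaks well ahead of true fluid signal.

Make the three-compartment values your baseline. If removing CSF alters a conclusion, that won't establish which is right, so recheck the segmentation, match the maps' blur to the scans, and give both.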